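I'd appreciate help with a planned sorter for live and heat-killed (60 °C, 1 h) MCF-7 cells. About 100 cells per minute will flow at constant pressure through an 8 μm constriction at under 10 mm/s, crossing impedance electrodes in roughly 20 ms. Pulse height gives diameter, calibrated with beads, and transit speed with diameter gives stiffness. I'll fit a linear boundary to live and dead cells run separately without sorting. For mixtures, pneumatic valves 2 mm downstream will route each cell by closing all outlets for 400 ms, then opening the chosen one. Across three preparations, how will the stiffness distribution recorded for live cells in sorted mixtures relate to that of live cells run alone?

Let's start with what we actually measure, which is speed. It reports stiffness only if the pressure across the constriction matches that during calibration. The beads set our diameter scale and the small sensing voltage should do little to the cells, and both are common to the two runs. What we add during sorting is dead neighbors and moving valves.

Heat-killed cells can shed debris and sticky DNA onto the channel walls, slowing later cells. That would need appreciable buildup, so with washed, strained suspensions we would treat it as secondary and look for drift over time.

The valves do more than route a cell. Closing every outlet stops flow through the constriction too, even though the supply pressure stays constant. At 100 cells per minute we have one cell every 600 ms on average, and each triggers a 400 ms stop. The 2 mm journey takes at least 200 ms, so a following cell can be entering or crossing the sensor when its predecessor is sorted. If caught there, its 20 ms transit becomes roughly 420 ms, and it looks extremely stiff. Arrivals also pause during closure, so we would roughly estimate that 3 to 10 percent are caught outright. Others will cross while the valves displace fluid or the flow recovers, and their speeds will be disturbed as well. Our unsorted training runs contain none of these events.

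So we should expect the live cells in sorted mixtures to show a broader distribution, skewed toward higher apparent stiffness, in all three preparations. Undisturbed cells should stay near the original peak, while some slowed ones cross the boundary and are called dead without having stiffened. We can isolate this by running live cells alone with the valves off and then cycling. We should then log valve times, reject transits overlapping closure or recovery, dilute the cells, and fit the boundary with the valves operating. Keeping one outlet open throughout switching would remove the main cause.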